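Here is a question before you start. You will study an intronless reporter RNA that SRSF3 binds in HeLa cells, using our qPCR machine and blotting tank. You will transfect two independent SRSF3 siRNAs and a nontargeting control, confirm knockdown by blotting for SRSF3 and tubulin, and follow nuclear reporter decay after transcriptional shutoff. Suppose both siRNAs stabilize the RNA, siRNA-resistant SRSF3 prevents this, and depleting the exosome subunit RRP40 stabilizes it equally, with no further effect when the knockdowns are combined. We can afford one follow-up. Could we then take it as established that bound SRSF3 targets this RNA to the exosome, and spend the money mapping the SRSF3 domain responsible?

Two independent siRNAs and a resistant rescue make off-target effects unlikely, and the blot confirms depletion. Transcriptional shutoff removes continued synthesis as an explanation, while an intronless reporter leaves little room for altered splicing of the RNA itself.

RNA can disappear from a nucleus by export as well as by degradation, however, and SRSF3 is an adaptor for the export receptor NXF1, including on intronless transcripts. Its depletion could therefore prolong nuclear residence without directly affecting decay, and resistant SRSF3 would reverse that too.

The RRP40 result weighs against the simplest version of this alternative. If SRSF3 drove export while the exosome independently degraded the RNA, blocking both should slow nuclear loss more than blocking either. But that argument requires room to detect further slowing. If each knockdown already leaves a nearly flat curve over the usable shutoff period, the combination will look the same under either model. Exosome depletion also causes many nuclear RNAs to accumulate and compete for export factors, so both treatments could impair the same exit. Nuclear measurements alone cannot show whether the missing RNA was destroyed or reached the cytoplasm.

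Even true degradation would not show that the SRSF3 bound to this RNA is responsible. Days of depletion alter the processing of many transcripts, potentially including those for exosome cofactors, and rescue would restore these as well. Domain mapping would inherit both ambiguities, since deleting the RNA recognition motif or the RS domain would also disrupt export and splicing.

Direct targeting is thus plausible but not established, and mapping now carries a real risk of assigning a domain to the wrong process. The follow-up should instead repeat the shutoff with the original reporter and a version lacking its SRSF3 sites, measuring whole-cell as well as nuclear RNA by qPCR. Mapping becomes worthwhile if the sites accelerate loss from the whole cell in a way that requires both SRSF3 and RRP40.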